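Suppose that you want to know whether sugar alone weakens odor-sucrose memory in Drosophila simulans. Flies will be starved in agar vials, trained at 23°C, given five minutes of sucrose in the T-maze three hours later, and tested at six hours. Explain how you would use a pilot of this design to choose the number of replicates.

A pilot estimates an effect only under its own conditions, and this one offers the repeated reward in just one place. Whether such an encounter alters memory can depend on where it happens.

In D. melanogaster, sucrose in the maze leaves memory intact. If simulans is similar, the pilot will suggest an effect near zero, prompting an enormous sample or abandonment of the project.

The effective setting in melanogaster is a housing-type agar vial, even for vial-trained flies, provided that no novel odor accompanies the sugar. The reason is unknown, so its relevance to simulans needs checking. I would therefore pilot five minutes in agar vials lined with dried-sucrose paper, with no added odor, alongside the maze version, each with plain-paper controls. I would start with ten replicates per condition, each averaging two reciprocally trained sets, and size the main experiment from the vial difference if one appears.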